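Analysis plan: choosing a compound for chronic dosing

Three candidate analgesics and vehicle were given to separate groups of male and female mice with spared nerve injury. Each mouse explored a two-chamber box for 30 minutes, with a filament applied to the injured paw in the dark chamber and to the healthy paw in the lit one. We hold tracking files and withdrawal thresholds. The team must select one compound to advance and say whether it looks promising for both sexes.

The selection depends on whether vehicle mice of each sex learned to avoid the dark. One protocol can produce avoidance in males and none in females while their total time in light looks alike. A drug cannot reduce avoidance that never developed, so pooling equal numbers would roughly halve its apparent effect.

1. We will calculate percent time in light in six five-minute bins and plot each mouse by sex and treatment. We will avoid cumulative percentages, which are strongly autocorrelated.

2. Each mouse's shift will be its last bin minus its first, separating learning from starting preference.

3. We will fit a repeated-measures mixed model with treatment, sex, bin and their interactions. A sex-by-bin interaction argues against pooling, although its absence in small groups offers little reassurance.

4. Before any ranking, we will make the decisive check in each sex. Vehicle mice must prefer the dark overall and move progressively toward the light, judged by their mean shift, its confidence interval and the number that rise.

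5. A sex that fails will be shown in full, with every compound marked inconclusive for it. Pooling requires that both sexes pass and behave similarly.

6. Within passing data, we will rank compounds by drug-minus-vehicle shift, with confidence intervals. Negative values indicate reduced avoidance. Small groups may leave the order unresolved.

7. We will inspect crossings for sedation, allowing that they can track time in light. Withdrawal thresholds will show whether sensory analgesia could explain reduced avoidance, and may reveal relief in a sex that failed.

If only males pass, the selection will be provisional for females, who will stay in the program. Evidence for female failure is limited and its cause is unknown. We would pilot stronger or more frequent stimulation, or prior confinement training in each chamber, with sham and unstimulated controls, then size the next groups from that variability.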